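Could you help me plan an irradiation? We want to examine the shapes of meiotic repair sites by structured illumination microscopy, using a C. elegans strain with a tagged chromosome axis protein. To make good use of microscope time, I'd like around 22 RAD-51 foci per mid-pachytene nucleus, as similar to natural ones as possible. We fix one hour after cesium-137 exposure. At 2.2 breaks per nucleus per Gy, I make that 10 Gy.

Plan around 24 Gy. Your calculation assumes that every predicted break appears as a focus, but wild-type nuclei gain only about a third that many. At 10 Gy you would probably see a dozen in total. The estimate based on actual foci is (target − 5) / 0.7, and for you that is 17 / 0.7.

This relation has mixed support outside the lab it came from, and both your tag and your microscope could change it, so calibrate it yourself.

1. Expose the tagged worms to 0, 10, 20, 30 and 45 Gy at 22 to 24 hours after L4, and fix them an hour later.
2. Image at least six gonads per dose, across two biological replicates, with the optics you will actually use.
3. Count mid-pachytene foci in three dimensions, leaving out heavily stained apoptotic nuclei.
4. Read off the dose that gives 22, and verify it on independent worms.
5. Trace the axes and split each into thirds. Normally about 80% of foci occupy the outer two.

Since you want natural-looking sites, try to stay at or below 30 Gy. By 60 Gy, that positional bias is essentially lost.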